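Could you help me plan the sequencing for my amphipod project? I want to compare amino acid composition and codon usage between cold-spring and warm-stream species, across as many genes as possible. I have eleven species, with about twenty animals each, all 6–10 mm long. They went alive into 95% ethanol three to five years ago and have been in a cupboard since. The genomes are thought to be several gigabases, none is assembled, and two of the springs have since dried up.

I would try sequencing RNA from the animals in your cupboard. With genomes that size, shotgun data would be mainly noncoding, a bait set would restrict your comparison to preselected genes, and recollection may be impossible.

Room-temperature storage does not rule this out. After years in 95% ethanol, spiders can still provide thousands of single-copy genes in common and around 90% of BUSCOs, probably because dried tissue degrades RNA slowly. I cannot say that amphipods will match them, so commit only a few animals initially, with your earliest collection among them.

Start by reserving vouchers and spares, especially from the lost springs. Dry each test animal on filter paper, then crush the whole body to powder over liquid nitrogen. Use 900 µl of TRIzol for the extraction, and add 8 µl of glycogen to help the RNA precipitate.

Examine the extracts on a Bioanalyzer Pico chip and advance those with the best spread of fragment lengths. Please don't reject one on its integrity score, as arthropod 28S rRNA often has a built-in break.

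Ask your facility for low-input cDNA synthesis and amplification, Nextera XT preparation, two-sided bead selection at 500–700 bp, and 250 bp paired ends. Output comparable to one HiSeq 2500 rapid lane is a reasonable start for all eleven species.

Build the assemblies in Trinity, run CD-HIT at 90% identity, and predict coding sequences from the longest transcripts. Filter out gut contents and microbes carefully, since they would skew codon counts. Find orthologs using HaMStR with arthropod OrthoDB groups and an E-value below 1e-20, then see whether OMA agrees. For your supporting tree, require 200 or more aligned amino acids and at most 50% missing data.

Finally, separate complete from fragmented BUSCOs, inspect 3′ coverage bias, and subsample the reads to judge depth. If the pilot holds up, process the rest, moving a species to DNA only after several failed extractions.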